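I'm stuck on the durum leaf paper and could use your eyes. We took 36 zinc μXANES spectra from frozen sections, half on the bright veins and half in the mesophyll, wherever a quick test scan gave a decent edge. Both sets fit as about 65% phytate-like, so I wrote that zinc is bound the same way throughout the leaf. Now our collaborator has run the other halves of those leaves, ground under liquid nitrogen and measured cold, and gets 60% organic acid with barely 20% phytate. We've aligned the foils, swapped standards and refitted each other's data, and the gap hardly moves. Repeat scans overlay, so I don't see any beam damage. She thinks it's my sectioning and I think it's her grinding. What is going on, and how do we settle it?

My best bet is that both measurements are right and your point selection explains the gap. Requiring a decent edge favors concentrated zinc, such as phytate deposits, in veins and mesophyll alike. Her powder averages all the zinc, including a dilute pool, probably vacuolar and bound to organic acids, that could dominate the total.

I'd test the possibilities in this order:

1. Check selection using your existing maps. Subtract background and sum the zinc in pixels as bright as your measured points. A small share of the total supports this explanation. Then average spectra from a regular grid, rejecting nothing and weighting by edge step, or measure whole sections with a broad beam. Either should approach her result.
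2. If whole sections still look phytate-rich, check your preparation for thawing or drying, which can precipitate zinc with phosphates. An intact frozen leaf piece that matches her powder would implicate sectioning.
3. If that intact piece matches your sections instead, suspect thawing during her grinding or loading, and repeat with prechilled tools.

If beamtime is scarce, run the intact piece first on her setup. Meanwhile, replace "throughout the leaf" with "zinc-rich sites in veins and mesophyll were predominantly phytate-like," and report her result as the leaf average.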